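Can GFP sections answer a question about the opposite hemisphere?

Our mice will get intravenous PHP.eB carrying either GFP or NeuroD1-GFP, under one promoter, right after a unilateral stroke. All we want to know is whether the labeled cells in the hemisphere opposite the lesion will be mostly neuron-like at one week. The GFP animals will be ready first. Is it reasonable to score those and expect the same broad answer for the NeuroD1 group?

For that question, it is. Both of these vectors mainly label neuron-like cells on the uninjured side, so the reporter gives the right qualitative answer.

The detail that settles it is where you are looking. Around the lesion, this pair behaves very differently at one week: roughly half the cells labeled by GFP alone are endothelial, compared with about 1% for NeuroD1-GFP. Someone planning to count or sort cells from that region would need to pilot both constructs in stroke mice at the intended dose, route and time. Your question is confined to the hemisphere where their broad patterns agree.

I would score the sections in the usual way.

1. Collect the brains on day 7 and mark the side of the stroke before sectioning. Free-floating sections are easy to flip, and you need to be certain which hemisphere you are viewing.
2. Choose several anatomical levels in advance, and sample fields systematically in the opposite hemisphere. This keeps you from favoring bright, attractive cells.
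3. Image GFP with a nuclear counterstain at consistent settings. Short z-stacks help distinguish a cell body from a vessel cut across.
4. Classify each labeled cell as neuron-like, vessel-like or other, using criteria written down beforehand. Add NeuN staining if you want to call the cells neurons on more than their shape.
5. For each mouse, divide the neuron-like count by the total labeled count. Summarize across mice, treating the animal as the replicate, and see whether the fraction is comfortably above one half.

Report the percentage as belonging to the GFP group, and carry forward the expectation that the NeuroD1 group will also be mostly neuron-like on that side. You do not need an extra pilot or a delay while the second group catches up. Go ahead and score the GFP animals.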